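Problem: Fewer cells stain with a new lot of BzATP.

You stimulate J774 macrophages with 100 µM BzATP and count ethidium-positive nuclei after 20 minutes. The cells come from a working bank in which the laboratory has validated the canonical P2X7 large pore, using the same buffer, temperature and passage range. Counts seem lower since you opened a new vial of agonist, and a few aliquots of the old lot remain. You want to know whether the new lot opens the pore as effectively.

Solution: Compare the lots with your usual ethidium count. That count can mislead in uncharacterized cells, which may admit ethidium while excluding larger dyes. Such cells need a parallel test with TO-PRO-3 and a comparison of onset times before anyone claims a large pore. Your cells already have a validated pore under these conditions, so ethidium alone is a reasonable readout. Run matching dilutions of both lots on one plate, with vehicle and antagonist wells, and compare the percentages of positive cells. If the new lot is consistently weaker, remake the stock solution and retest before replacing it.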